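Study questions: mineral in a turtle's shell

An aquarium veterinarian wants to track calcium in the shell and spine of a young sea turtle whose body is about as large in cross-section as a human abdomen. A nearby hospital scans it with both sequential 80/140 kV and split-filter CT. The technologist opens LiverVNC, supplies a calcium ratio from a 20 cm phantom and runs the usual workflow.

**Does the larger body lower the ratio?**

It may with a split filter, but sequential ratios can rise. Evidence is limited, so fit low-energy against high-energy HU for calcium standards at two sizes before predicting bias.

**What will the usual workflow produce?**

Its iodine size correction overadjusts calcium. Expect incomplete removal and readings about a fifth short in sequential scans. Split-filter values may reach the scale's floor or ceiling.

**What should change?**

Turn that correction off, supply each mode's turtle-sized slope, and recalibrate concentration at that size.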